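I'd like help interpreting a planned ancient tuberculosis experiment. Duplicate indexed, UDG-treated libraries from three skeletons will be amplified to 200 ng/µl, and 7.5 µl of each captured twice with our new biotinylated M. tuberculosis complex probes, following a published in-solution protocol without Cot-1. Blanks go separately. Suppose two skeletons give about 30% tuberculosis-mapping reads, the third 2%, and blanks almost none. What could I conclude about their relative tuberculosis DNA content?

Let's start with what we're measuring: the share of captured, amplified molecules that map to tuberculosis. That depends on the starting fraction, the enrichment and the background that comes along. Each capture gets the same 1.5 µg of library, so we have a fair basis for comparison.

Could poor capture explain the 2%? Leaving out Cot-1 may let more repetitive DNA through, but Cot-1 mainly blocks human repeats, and buried bone DNA is usually largely microbial. More tellingly, the same probes and conditions give 30% in two skeletons, far above what we would normally see without enrichment. We would need a severalfold or larger failure confined to both libraries of the third. If its duplicates agree and its fragment lengths are comparable, that is unlikely.

Now, what would we see with no tuberculosis at all? Soil mycobacteria can be captured and mapped, and clean blanks only exclude laboratory contamination. Those reads would pile up in conserved genes with extra mismatches, whereas real tuberculosis gives broad coverage, including regions specific to the complex. We can distinguish these in the same data, and it matters most for the 2% sample, where background could supply much of the signal.

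Finally, two capture rounds bend the scale. Percentages level off as target accumulates, and PCR copies count as reads without representing additional starting molecules. That can distort the ratio considerably, but it is unlikely to reverse so wide a gap.

So, given the expected broad coverage, we can conclude that the capture works and that the first two skeletons' libraries are richer in tuberculosis DNA than the third, which may be a weak positive. We should report that ranking alongside unique read counts, without claiming a fifteenfold difference, equal content in the first two, or a difference in disease burden. For a numerical ratio, we would use qPCR or shotgun sequencing of uncaptured material.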